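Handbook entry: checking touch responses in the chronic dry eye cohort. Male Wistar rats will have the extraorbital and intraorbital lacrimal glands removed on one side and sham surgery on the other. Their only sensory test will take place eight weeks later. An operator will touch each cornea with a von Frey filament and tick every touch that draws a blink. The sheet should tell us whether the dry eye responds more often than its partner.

1. Check the surgery date, because it determines whether a single tick is enough. One week after this operation, dry eyes blink less than sham eyes under the filament but often blink as it lifts, so counting both kinds together reverses the comparison. At eight weeks the dry eye exceeds sham with or without release blinks. The usual tally therefore answers this cohort's question.

2. Restrain the rat and press the central cornea ten times per eye with a 0.008 g filament. Sham eyes blink during roughly half of such presses, which leaves room to see an increase.

3. Keep the hold and the observation period after release consistent, so that both eyes have an equal opportunity to respond.

4. Give one tick for any press with a blink during or immediately after it. Allowing only one prevents a flurry of blinks from counting as several responses.

5. Write that rule in the report, so that readers know what was counted. Then go ahead and compare the percentage of ticked presses between each rat's eyes.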